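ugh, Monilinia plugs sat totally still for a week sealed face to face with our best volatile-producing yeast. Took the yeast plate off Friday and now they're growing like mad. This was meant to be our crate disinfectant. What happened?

Your yeast's volatiles are almost certainly fungistatic at that dose, so they stopped the Monilinia without killing it. That is common with yeast volatiles, and growth resumes once the vapour clears. Carbon dioxide buildup and oxygen depletion in the sealed plates may also have contributed.

One more round should show what you can use it for:

- Repeat with a non-antagonistic yeast and a blank agar control, both sealed and vented. If the ordinary yeast also stops growth when sealed, respiration probably explains much of the effect. Include your other yeasts and move the exposed plugs to fresh agar to score regrowth, since inhibition alone won't tell you whether any of them kills. Confirm any kill on a second Monilinia strain, as susceptibility can differ.
- Test conidia dried onto pieces of crate plastic, since spores are your real target and plugs shelter mycelium. Expose them for one, three and seven days, rinse onto fresh agar and compare colony counts with unexposed pieces. A disinfectant should cut survival at least a thousandfold.
- Hold wounded, inoculated fruit in boxes with and without yeast plates, then score rot after storage and again after three to five days in open air.

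If the spores survive, as I expect, clean the crates by washing followed by hot water or peracetic acid at the label rate. The yeast could still be useful for suppressing brown rot inside lined boxes during storage and transport, provided it stays active at your cold store temperature.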